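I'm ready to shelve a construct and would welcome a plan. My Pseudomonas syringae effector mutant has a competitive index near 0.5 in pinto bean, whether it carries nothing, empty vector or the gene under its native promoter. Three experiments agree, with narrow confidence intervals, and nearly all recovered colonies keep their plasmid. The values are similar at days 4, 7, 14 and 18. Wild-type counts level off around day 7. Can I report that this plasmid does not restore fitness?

Yes, report that it gave no detectable rescue. I would hesitate if your sampling had ended during rapid growth or just as counts leveled off, because plasmid rescue of a modest defect can emerge much later than the defect itself. Your last two harvests lie a week or more into the plateau, and the mutant was still attenuated, so there was ample opportunity to see recovery. You have no reason to extend the experiment.

Present the log competitive indices and confidence intervals for each day, together with the empty-vector and retention data. Limit the conclusion to this construct under these conditions, since the deleted gene could still be responsible.

Then move on to ordinary troubleshooting. Put the construct into wild type and compete that strain against plain wild type in leaves and in rich medium. A disadvantage confined to leaves points to an infection-specific effect, and one in medium points to general burden or toxicity. See whether an independently made deletion has the same phenotype, and try a single chromosomal copy of the gene.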